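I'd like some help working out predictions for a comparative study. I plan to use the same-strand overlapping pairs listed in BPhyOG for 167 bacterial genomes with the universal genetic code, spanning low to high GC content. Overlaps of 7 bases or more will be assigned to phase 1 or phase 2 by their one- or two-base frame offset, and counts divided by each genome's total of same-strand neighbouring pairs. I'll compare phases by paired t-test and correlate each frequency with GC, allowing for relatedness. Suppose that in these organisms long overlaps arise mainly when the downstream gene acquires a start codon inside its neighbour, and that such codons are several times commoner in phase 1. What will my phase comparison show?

A gene extends into its upstream neighbour by adopting an earlier in-frame start codon with no intervening stop, so each phase gains overlaps according to its supply of usable starts. BPhyOG takes these overlaps from annotations, which contain some errors. To erase your difference, false overlaps would have to be abundant and favour phase 2 across many genomes. That is unlikely, as spurious genes and pseudogenes should be a minority, and misplaced starts draw on the same phase 1-rich codon supply.

Phase 1 overlaps should therefore clearly outnumber phase 2, roughly severalfold, in most genomes. Both frequencies share a denominator, and the paired test across 167 genomes should be highly significant.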